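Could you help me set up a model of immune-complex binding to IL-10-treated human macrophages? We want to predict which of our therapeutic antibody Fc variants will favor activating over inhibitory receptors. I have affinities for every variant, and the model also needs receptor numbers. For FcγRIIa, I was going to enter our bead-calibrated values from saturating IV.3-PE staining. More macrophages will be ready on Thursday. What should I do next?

Remeasure FcγRIIa on Thursday before fitting anything. At saturation, IV.3 picks up FcγRIIb too, so your model could treat inhibitory receptors as activating ones and misrank the variants.

Chill the cells in azide buffer and apply a validated Fc block. Then give every FcγRIIa tube about 15 minutes with 10 µg/mL unlabeled, aglycosylated 2B6, leaving it in during IV.3 staining. Omit it when counting FcγRIIb.

Not every lab sees this cross-binding, so verify on blood that 2B6 removes B-cell staining and preserves monocyte staining. Feed the blocked counts into your model.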